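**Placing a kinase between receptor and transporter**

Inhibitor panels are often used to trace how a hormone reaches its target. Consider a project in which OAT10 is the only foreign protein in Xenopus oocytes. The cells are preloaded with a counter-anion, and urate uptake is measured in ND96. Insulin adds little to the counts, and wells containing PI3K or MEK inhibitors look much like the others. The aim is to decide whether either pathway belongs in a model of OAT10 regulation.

An inhibitor cannot reveal a pathway unless there is a clear response to block. Here the signal comes from the oocyte's resident insulin receptor, whose effects can be largely hidden by just 2 mM external K⁺. More replicates in ND96 would only measure a muted response more precisely.

Keep ND96 for expression, then rinse the cells into an isotonic version in which NaCl takes the place of KCl. Stay in it for a half-hour insulin pretreatment and an hour of uptake at 25°C, verifying that stimulated uptake remains linear. Carry an ND96 arm too, and confirm signaling by blotting for phospho-Akt.

In each buffer, test vehicle, insulin, inhibitor alone and insulin with inhibitor, subtracting water-injected backgrounds. For PI3K, use 50 μM LY294002. Calculate insulin's fold effect and absolute increment against the corresponding insulin-free group. Both are needed because K⁺ withdrawal can move basal transport, and LY294002 lowers it. Loss of stimulation by both measures supports PI3K involvement.

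This medium is unphysiological, and voltage or direct K⁺ effects may contribute, so test the proposed pathway in renal cells as well.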